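How can including more data reveal less? In trypanosomes, some transcription defects raise antisense RNA locally among molecules bearing a poly(A) tail. Sequence the untailed molecules too and the rise all but disappears, probably swamped by RNA that never changed. Any effect limited to one fraction is vulnerable to such dilution.

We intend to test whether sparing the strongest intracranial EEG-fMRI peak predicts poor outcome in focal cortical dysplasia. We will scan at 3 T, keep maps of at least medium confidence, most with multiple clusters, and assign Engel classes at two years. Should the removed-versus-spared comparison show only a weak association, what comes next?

The spared group resembles the broad RNA preparation. Its telling fraction is the maps with nothing resected, and the good outcomes that often follow removal of a weaker cluster can obscure it. More patients in the same proportions would not strengthen the effect, and we might wrongly give up on the maps. Results differ among labs, so test this explanation:

1. Identify maps with no significant cluster resected.
2. Compare them with maps whose peak lies inside the cavity, by Fisher's exact test.
3. Tabulate the rest, perhaps 40%, as indeterminate.
4. Recalculate negative predictive value with the partial maps pooled back in. It should drop if they were masking the association.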